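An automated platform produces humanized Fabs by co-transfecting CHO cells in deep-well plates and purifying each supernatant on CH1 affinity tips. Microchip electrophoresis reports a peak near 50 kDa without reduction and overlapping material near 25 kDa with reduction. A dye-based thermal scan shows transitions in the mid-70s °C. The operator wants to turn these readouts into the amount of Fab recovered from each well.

Start with what the cells secrete. Besides Fab, some sequences yield disulfide-linked pairs of Fd (VH-CH1) that evade BiP retention without a light chain. Let an eluate contain F moles of Fab and D moles of this homodimer.

Both bind the tips, weigh about 50 kDa, reduce to similar-sized chains and melt alike. The readouts therefore reflect F + D and cannot show that F dominates.

Chain counts do differ. Each Fab contributes one Fd and one light chain, while each homodimer contributes two Fd chains. The molar Fd:light ratio is therefore:

R = (F + 2D)/F

Rearranging gives D/F = (R−1)/2, and hence:

D/(F + D) = (R−1)/(R+1)

Thus R = 2 implies that one third of the molecules are homodimers.

The derivation assumes only two species, so first identify the pairs by non-reduced intact LC-MS. Search for Fd–light, Fd–Fd and light–light at their summed chain masses, adjusted for modifications and minus 2 Da per disulfide. Then obtain R from a calibrated separation that resolves the reduced chains, and multiply total moles by 2/(R+1) to get Fab.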